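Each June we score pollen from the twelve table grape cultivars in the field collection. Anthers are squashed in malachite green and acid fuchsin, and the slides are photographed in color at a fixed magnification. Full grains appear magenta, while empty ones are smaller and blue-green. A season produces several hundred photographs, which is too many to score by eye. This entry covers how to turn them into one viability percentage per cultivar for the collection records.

1. **Look through raw photographs of every cultivar.** In some, viable grains carry little magenta balloons, probably expelled cytoplasm. These register in green but not red, so they add to the viable count without adding to the total. One counted balloon per ten viable grains makes 80% read as 88%, and replicate slides repeat the error.

2. **Split the channels and threshold red and green separately.** Red shows every grain, whereas green shows cytoplasm.

3. **Dilate, fill holes, erode, and run a watershed.** This makes grains solid and separates touching neighbors.

4. **Measure aborted grains, viable grains, and balloons that you have identified by eye.** Include all cultivars, because grain size varies.

5. **Give each channel its own minimum area.** This is the step that matters most. Put the red minimum below the smallest aborted grains. Put the green minimum just below the smallest viable grains of the smallest-grained cultivar. A shared low value admits balloons, and a shared high value drops aborted grains from the total. Raising green alone avoids both errors.

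6. **Leave the other limits generous, so that real grains pass.** Starting values for grapevine are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00. Adjust the areas using step 4, since they depend on the optics.

7. **Count about 1,000 grains per sample, at roughly 30–280 per photograph.** This limits sampling noise and crowding. Viability is 100 × summed green count / summed red count.

8. **Overlay the detections, and recount with both green minima.** The benefit of the higher value has not been measured in isolation, so confirm that it removes balloons and spares grains. If their sizes overlap, count manually.

9. **Compare with hand counts within each cultivar.** Pooled agreement can conceal one inflated cultivar. Record the result as viability by staining, which does not demonstrate germination.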